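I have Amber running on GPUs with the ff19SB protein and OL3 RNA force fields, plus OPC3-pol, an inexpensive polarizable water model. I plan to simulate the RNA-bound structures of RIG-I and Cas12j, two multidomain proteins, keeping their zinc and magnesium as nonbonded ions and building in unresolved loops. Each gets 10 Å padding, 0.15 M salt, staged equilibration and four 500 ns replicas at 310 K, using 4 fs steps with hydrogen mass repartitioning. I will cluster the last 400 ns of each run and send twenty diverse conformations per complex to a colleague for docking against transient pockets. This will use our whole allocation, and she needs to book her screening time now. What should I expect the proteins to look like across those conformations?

Clustering will give you twenty different structures whatever happens, so what matters is the source of their differences. Four-femtosecond steps with repartitioned hydrogen masses are routine and should not themselves distort a fold. Nonbonded zinc and magnesium can lose their proper coordination, but I would expect that damage to be mainly local. Your padding is modest, though workable while the complexes remain compact.

The water has a wider reach. The recommended partner for ff19SB is OPC, and despite the similar name, OPC3-pol is a different model. Your water would polarize in response to charged groups, while the protein and RNA charges stayed fixed. Every salt bridge, hydrogen bond and phosphate contact competes with hydration, so letting only the water respond can favour separated, solvated partners. A bias of just 0.1 kcal/mol across thirty contacts totals 3 kcal/mol, which shifts an equilibrium more than a hundredfold at 310 K. That figure is illustrative, but it shows how little imbalance is needed.

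Both proteins depend on many such contacts between domains and around RNA, and rebuilt loops offer poorly packed places for loosening to begin. Staged equilibration cannot correct an energetic bias, and four replicas would all share it. Keeping the last 400 ns and selecting for diversity would then favour the most damaged frames, whose water-filled gaps could look like transient pockets to a docking program.

My forecast is a substantial risk of artificially expanded proteins, with domains drifting apart, loosened RNA contacts and some local unfolding, rather than intact complexes gently breathing. I am moderately confident of that direction, and less sure how badly each protein would suffer. I would run production in OPC instead, first spending a small share of the allocation on a pilot that checks domain distances, secondary structure and RNA contacts against the experimental structures. Ask your colleague to hold her booking until that pilot shows both complexes staying intact.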